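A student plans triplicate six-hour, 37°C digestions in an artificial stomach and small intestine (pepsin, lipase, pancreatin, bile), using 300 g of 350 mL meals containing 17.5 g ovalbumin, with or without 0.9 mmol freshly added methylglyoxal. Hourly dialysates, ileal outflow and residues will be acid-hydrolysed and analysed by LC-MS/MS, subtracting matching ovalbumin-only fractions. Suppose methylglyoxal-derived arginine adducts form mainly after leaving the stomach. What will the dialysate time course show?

The measurement responds to adduct that has crossed the dialysis membrane as a free amino acid or small peptide. Its appearance therefore requires gastric emptying, reaction, proteolysis and dialysis. Adducts already present in ovalbumin or the secretions give the same signal, but the matched subtraction removes them.

That subtraction could mislead if methylglyoxal substantially slowed digestion. The feed contains about 0.77 mmol of methylglyoxal against roughly 12 mmol of ovalbumin arginine and lysine. Even complete reaction would block only about 6% of these trypsin sites, and much of the methylglyoxal will dialyse away unreacted. Other proteases cut elsewhere, while the enzymes are continually replenished and compete with abundant food protein for modification. Some modified peptides may be released slowly, but a large shift in bulk digestion or in the subtracted background is unlikely.

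Free methylglyoxal and arginine peptides also enter the dialysate together and could react after collection. However, dilution slows this bimolecular reaction considerably, and strong acid suppresses it during hydrolysis. Collecting on ice into aminoguanidine should keep it minor. If no new adduct formed anywhere, the subtracted values would stay near zero. If it formed before reaching the intestine, it would still need emptying and proteolysis, so a delay alone would not establish where it formed.

The dialysates should show a positive, delayed wave of arginine adduct, chiefly the hydroimidazolone MG-H1. There will be little in the first hour, a broad maximum at roughly two to four hours depending on the emptying settings, and a decline towards six hours as the meal and methylglyoxal clear. The cumulative curve will be S-shaped, with adduct in larger peptides left in the ileal outflow and residues. This pattern is consistent with intestinal formation, and the ovalbumin-only subtraction is adequate for measuring it.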